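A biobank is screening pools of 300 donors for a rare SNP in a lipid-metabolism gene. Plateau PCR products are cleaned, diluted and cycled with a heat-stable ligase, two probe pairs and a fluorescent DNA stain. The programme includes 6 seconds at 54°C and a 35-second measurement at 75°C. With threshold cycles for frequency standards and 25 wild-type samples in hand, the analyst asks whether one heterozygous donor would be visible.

One heterozygote represents 1/600 of the alleles, about 0.17%. To be seen, it must cross threshold before wild-type reactions, whose signal comes from mistakenly joined probes.

Exponential growth makes the standards follow Ct = a + b × log10(f). If wild-type Cts have mean m and standard deviation s, detection requires Ct < m − 3s. Solving gives f > 10^((m − 3s − a)/b). Quantification uses 10s instead.

Suppose background arrives d cycles sooner, with scatter and calibration unchanged. Both limits multiply by 10^(−d/b). For b near −4, two cycles means roughly threefold, although efficiency looks the same.

Ten extra seconds of measurement can cause such a shift. Counting only the 54°C step as ligation misses this, because joining apparently persists 5–10°C above predicted probe Tms.

It follows that the analyst should minimise the measurement hold, within reliable operation, and weaken transient binding by giving each strand one 65–67°C probe beside its 69–70°C neighbour. This explanation is unproven, so rerun the standards and wild types, and check that the new limit falls comfortably below 0.17%.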